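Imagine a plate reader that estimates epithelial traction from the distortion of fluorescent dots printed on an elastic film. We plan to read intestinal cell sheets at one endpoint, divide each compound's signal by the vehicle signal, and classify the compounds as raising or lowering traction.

Each score is T/C, treated over control, so it moves whenever C does. If C is 3 before closure and 1 afterward, a constant T of 2 scores 0.67, then 2.

U0126 gives this kind of reversal in a ureteric bud line on 25 kPa gels, though it is unproven for this assay. Detecting it requires T and C in both states. Therefore read compound and vehicle at about 80% and 100% coverage together, with equal culture and dosing times. Check which raw signal moves, and classify compounds separately at each coverage.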